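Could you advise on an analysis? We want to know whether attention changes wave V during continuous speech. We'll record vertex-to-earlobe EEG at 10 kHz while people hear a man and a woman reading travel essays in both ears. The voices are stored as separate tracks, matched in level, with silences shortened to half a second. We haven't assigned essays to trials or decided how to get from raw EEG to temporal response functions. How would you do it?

Start from the fact that your sound comes in stretches with breaks between them. Each break can set off activity far larger and slower than the signal you're after. A method that relates the entire recording to the input will fold that activity into its answer, even at delays that seem too short for it.

Here, half a second of silence is enough to evoke cortical offset and onset responses, and attention changes them. After deconvolution they form a slow shift from well before zero through the first 15 ms. Two identical wave Vs could then stand at different heights, suggesting enhancement or suppression where there is neither.

First, schedule every essay once as the target and once as the distractor, counterbalancing order. Balancing the voices alone leaves differences between essays in your result.

Filter the continuous EEG causally at 30–2000 Hz, then epoch and correct clock drift. Find silences exceeding 490 ms on each track, and zero the EEG during all of them, even while the other person is speaking. Don't splice them out. Deconvolve this one masked record against each voice's modelled auditory nerve activity, and confirm that the baselines agree at negative lags before comparing the 4–9 ms maxima.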